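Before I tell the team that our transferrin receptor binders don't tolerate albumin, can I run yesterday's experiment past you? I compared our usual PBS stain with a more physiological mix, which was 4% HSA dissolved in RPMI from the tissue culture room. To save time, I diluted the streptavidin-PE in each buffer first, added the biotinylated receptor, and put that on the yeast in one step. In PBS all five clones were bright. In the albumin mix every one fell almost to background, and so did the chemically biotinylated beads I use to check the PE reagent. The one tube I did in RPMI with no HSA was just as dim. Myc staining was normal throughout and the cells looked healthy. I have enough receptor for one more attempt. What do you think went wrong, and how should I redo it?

Free biotin in the RPMI almost certainly blocked your streptavidin-PE. Standard RPMI 1640 contains about 0.8 µM biotin, far more than the binding sites in a typical stain, so the reagent was saturated before the receptor went in. That explains both the dim beads and the dim tube without HSA. This experiment says nothing yet about albumin tolerance.

Make the 4% HSA in PBS and check that the pH is about 7.4. Before spending any receptor, stain your beads with streptavidin-PE diluted in PBS, PBS with HSA, and RPMI. Only RPMI should be dim. If the HSA also lowers the signal, dialyse it or use another preparation.

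Then stain in two steps. Incubate each clone with receptor in PBS containing either 0.1% or 4% HSA for about an hour at room temperature, ideally at a concentration near the Kd so that saturation doesn't hide interference. Wash twice in cold PBS with 0.1% albumin, add streptavidin-PE in that same buffer for 15 to 20 minutes on ice, then wash and read. Include Myc staining and a no-receptor control.

Compare the two albumin levels within this run. The 4% HSA may itself brighten binders while negatives stay blank, masking partial interference, so if you have an unrelated binder of the receptor that doesn't bind albumin, run it at both levels as your baseline. Yesterday's premixing made multivalent receptor complexes, so sequential staining may be dimmer even in PBS. If the clones are weak, try one first, and fall back on complexes preformed in PBS if needed.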